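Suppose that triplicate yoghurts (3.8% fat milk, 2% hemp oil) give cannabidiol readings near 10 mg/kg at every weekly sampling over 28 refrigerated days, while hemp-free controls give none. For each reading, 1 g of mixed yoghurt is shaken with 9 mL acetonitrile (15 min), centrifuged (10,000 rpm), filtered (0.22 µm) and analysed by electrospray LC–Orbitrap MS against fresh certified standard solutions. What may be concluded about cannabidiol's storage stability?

If I follow a cannabidiol molecule into the pot, I find it dissolved in droplets of hemp oil and milk fat, where it spends four cold weeks largely sheltered from the watery phase. Acid can cyclise it to THC, but a pH of roughly 4.5 at refrigerator temperature is very mild, and oxidation should also be slow.

On sampling day it meets nine volumes of acetonitrile. Could it stay behind in the fat or curd? The proteins denature, and only about 60 mg of fat competes with 9 mL of a good solvent for it. Fifteen minutes of shaking should move most of it into solution, where it should remain intact through spinning, filtering and an ordinary autosampler wait. At the electrospray, co-eluting lipids might alter its signal relative to clean standards. Either effect could bias the absolute concentration, but the molecule meets essentially the same fat and protein every week. To hide a 30% loss, recovery or response would have to rise by about 43%, in step with the decay. I see no reason for slight further souring and proteolysis to do that, and fresh standards prevent the calibrant from ageing alongside the samples.

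I also wonder whether lost molecules could be replaced from cannabidiolic acid, which hemp oil often contains. Decarboxylation is very slow in the cold, however, and the extraction involves no heating. The column normally separates the acid from cannabidiol before either reaches the hot source, so meaningful replenishment is unlikely.

I conclude that cannabidiol is stable in this yoghurt for 28 refrigerated days, within the precision of the assay, with the blank controls supporting hemp oil as the source of the signal. Establishing that the true content is exactly 10 mg/kg would take a spike-recovery check, but the stability conclusion stands without it.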